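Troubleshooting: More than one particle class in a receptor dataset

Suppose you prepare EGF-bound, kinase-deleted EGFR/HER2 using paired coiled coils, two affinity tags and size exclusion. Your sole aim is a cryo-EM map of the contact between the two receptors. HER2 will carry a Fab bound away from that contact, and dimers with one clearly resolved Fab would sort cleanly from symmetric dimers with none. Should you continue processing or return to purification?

Diagnosis: Preparations of this kind can contain plenty of EGFR homodimer, up to around half of the imaged dimers, despite tethering and purification on both subunits. That causes trouble when a bulk measurement sums everything in the tube and the total is assigned to EGFR/HER2.

Here the result is a map made from selected particles, and classification separates the species. The Fab identifies the dimers that contain HER2. Those without it will not enter the reconstruction, whether they were abundant in solution or became enriched during freezing and picking. The purification is sufficient for this job.

Action: Continue with ordinary processing.

1. Finish classification and retain the well-resolved dimer classes bearing one Fab.
2. Set aside the symmetric dimers along with damaged particles.
3. Refine the retained set without imposing twofold symmetry, since the two receptors differ.
4. Apply your normal map validation, and collect more movies if particle number limits resolution.

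Keep the current constructs and sample, and build the EGFR/HER2 interface into the refined map.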